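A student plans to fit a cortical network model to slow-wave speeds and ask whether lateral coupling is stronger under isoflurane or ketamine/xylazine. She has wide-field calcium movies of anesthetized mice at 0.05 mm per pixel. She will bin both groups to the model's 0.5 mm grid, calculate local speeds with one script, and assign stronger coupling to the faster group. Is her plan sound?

Local speed comes from arrival-time gradients, and those gradients depend on the distance they span.

**1. Why doesn't a shared grid protect her conclusion?**

In such recordings, changing the spacing alone can reverse which anesthetic gives faster waves, so her coupling order could reverse too. The evidence for this is limited, but her own movies allow a check. Planar fronts at 0.5 mm would settle nothing, because coarsening can itself raise planarity.

**2. What should she do before fitting?**

She should downsample stepwise from 0.05 to 0.5 mm, detecting waves anew with clustering parameters scaled to each grid. From arrival times T, she computes v = 1/√((∂T/∂x)² + (∂T/∂y)²), then plots each group's speed, planarity, wave count and interwave interval against spacing.

**3. If the order flips, should she fit the finest speeds?**

She cannot assume they are truest, since timing noise may depress them. She should report a scale-dependent ranking and leave the coupling order undecided. If the order holds, she should fit the model and state the spacings tested.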